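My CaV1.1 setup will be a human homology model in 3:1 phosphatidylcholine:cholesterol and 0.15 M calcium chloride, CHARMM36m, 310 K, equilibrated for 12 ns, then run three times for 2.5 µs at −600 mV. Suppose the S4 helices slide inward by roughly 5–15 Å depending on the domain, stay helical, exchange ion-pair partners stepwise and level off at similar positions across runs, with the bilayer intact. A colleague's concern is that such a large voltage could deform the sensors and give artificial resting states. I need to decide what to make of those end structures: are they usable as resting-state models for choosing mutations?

Let's take the colleague's concern seriously first. At −600 mV we are applying roughly seven times a muscle fibre's resting potential, to bring a movement that takes milliseconds within reach of a microsecond simulation. Such a field could unwind helices, porate the bilayer or pull S4 beyond its natural stopping point.

What would we see if that dominated? We would expect lost helicity, gating charges torn away from their partners, continuing drift or different distorted endpoints in different runs. Instead, we have intact helices passing from one countercharge to the next and settling in similar places, in an intact membrane. Travel of 5–15 Å is in the range expected for voltage sensors, and differences between domains are reasonable because the four CaV1.1 sensors are not equivalent. Reproducibility alone cannot exclude a shared bias, and the field may favour the deepest down state. But to spoil our mutation choices, it would have to create contacts that the sensor never normally uses, and this orderly movement makes that unlikely.

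We should also consider the homology model and its short equilibration. Twelve nanoseconds leaves some relaxation to occur during production, but that is probably a small part of 2.5 µs. A wrong S4 alignment would matter more because all three runs would inherit it, though the conserved gating charges and charge-transfer centre constrain the alignment well. We should trust the helical contacts more than loops or exact side-chain geometry.

So yes, we can use the end structures as working resting-state models for choosing mutations. We should prioritize ion pairs that recur across all three runs and differ from those in the activated structure, then test them through shifts in voltage dependence and kinetics. The simulated transition times should not be read as physiological rates.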